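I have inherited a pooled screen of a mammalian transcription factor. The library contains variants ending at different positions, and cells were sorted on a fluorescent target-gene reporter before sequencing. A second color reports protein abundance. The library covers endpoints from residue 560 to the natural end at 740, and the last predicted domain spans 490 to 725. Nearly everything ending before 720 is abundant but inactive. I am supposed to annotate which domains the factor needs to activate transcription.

First I need to extend the library past the start of that domain, with endpoints around 470, 480 and 490. Even our shortest variant retains about 70 residues of it. An unfinished fold could trap or inhibit the rest of the factor, in which case reporter activity might reappear once the last of it is gone.

The sheer number of dead variants is persuasive at first glance, but they may all share one defect. Deeper sequencing cannot settle that, and the abundance channel does not tell me whether the factor folds.

I will include the domain by itself, too. I want several sorting bins, because a single bright gate could discard a weakly active variant. Then I will plot activity above the null, as a percentage of full length, along the protein and retest any rise with individual clones.

Recovery would mean that this reporter can be activated without the domain. Continued failure would favor a requirement, especially if the shortened factor still binds DNA. Until then, my annotation is "unresolved."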